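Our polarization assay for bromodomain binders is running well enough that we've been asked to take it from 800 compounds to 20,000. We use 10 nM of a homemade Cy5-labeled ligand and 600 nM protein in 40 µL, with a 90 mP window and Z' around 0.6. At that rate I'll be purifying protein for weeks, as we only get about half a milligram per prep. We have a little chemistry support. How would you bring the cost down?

I'd move to low-volume plates now and put the chemistry effort into a tighter tracer. Needing 600 nM protein suggests a Kd of several hundred nanomolar, whereas a 20 to 50 nM tracer could cut protein about tenfold and resolve potent hits better.

Try 10 µL in black, low-volume, nonbinding 384-well plates with 0.01% Tween-20. Assuming a 15 to 20 kDa domain, 23,000 wells including controls currently need 8 to 11 mg before dead volume. Miniaturizing brings that to 2 to 3 mg, and adding the better tracer could get you to one prep.

For the tracer, take the most potent known ligand for your domain and label a solvent-exposed position, trying two or three short linkers. Even there, a dye as large as the ligand can change its affinity, so if your current ligand binds much more tightly unlabeled, try swapping the Cy5 first. Include BODIPY FL or a rhodamine such as Alexa488 or TAMRA, whose longer lifetimes often give a wider window than Cy5, at the price of more compound interference. The best dye for binding is hard to predict, so measure each conjugate's Kd. Use 1 to 5 nM tracer and enough protein for 50 to 70% binding, then confirm displacement by unlabeled ligand and Z' above 0.5 at your screening DMSO concentration. Simply lowering protein with the present tracer would quickly use up your margin.

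If no better tracer emerges and your protein is His-tagged, try TR-FRET with a terbium anti-His donor and your Cy5 ligand near its Kd. Reagents cost more, but 5 to 20 nM protein is often enough.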